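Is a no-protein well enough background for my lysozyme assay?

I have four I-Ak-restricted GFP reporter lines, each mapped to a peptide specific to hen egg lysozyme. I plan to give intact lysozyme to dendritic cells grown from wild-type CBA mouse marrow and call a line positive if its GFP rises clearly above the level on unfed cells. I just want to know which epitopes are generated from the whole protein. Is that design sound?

Scoring the rise over unfed cells is the standard approach, and its weak point is the assumption that those cells display none of the antigen. That can fail when they synthesize the protein themselves. A real responder may then be active at baseline and barely rise, which is when you need MHC blockade on unfed cells and a comparison with less potent presenters.

Your antigen comes from chickens, and your mice are wild type, with no hen lysozyme transgene. Mice have their own lysozymes, but your peptides are specific to the hen protein. Unfed cells are a valid background, so go ahead.

1. Give the dendritic cells a dilution series of lysozyme during overnight LPS maturation. Mature the unfed cells identically.
2. Wash them, and incubate 50,000 with 50,000 reporters overnight in replicate wells.
3. Include each line's peptide to show that the reporter and presenters work. Add reporter-only wells to detect tonic activity, and an irrelevant TCR to detect nonspecific stimulation.
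4. To confirm restriction, treat a set of fed wells with anti-I-Ak or its isotype at 10 µg/mL.
5. Gate on live reporters and compare the GFP-positive percentage in fed and unfed wells. Choose the cutoff from the spread of replicates and the behavior of the irrelevant TCR. Show raw percentages beside any fold changes, because tiny denominators make ratios unstable.

A dose-dependent increase that the antibody blocks means the epitope is produced from intact lysozyme. If a line sees its peptide but ignores the protein, check that the same fed cells stimulated at least one other line. If they did, inefficient processing under these conditions is a reasonable reading. If none of the four responds to protein, look at the dose and the preparation before drawing conclusions about the epitopes.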